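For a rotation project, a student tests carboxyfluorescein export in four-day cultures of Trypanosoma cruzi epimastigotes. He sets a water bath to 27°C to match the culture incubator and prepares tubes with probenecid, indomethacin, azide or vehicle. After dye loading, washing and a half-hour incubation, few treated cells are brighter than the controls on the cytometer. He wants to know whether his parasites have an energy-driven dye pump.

**Which choice most needs revisiting?**

He should reconsider the bath setting. Growth temperature can mask inhibition, probably because controls export dye slowly.

**What should he run next?**

He should perform loading and efflux at 37°C alongside 27°C, each with matched controls. Suitable treatments are about 7.5 mM probenecid, 600 µM indomethacin, or an hour's pretreatment with 40 mM azide in glucose-free PBS.

**What would support a pump?**

Viable treated cells should retain extra dye that loading differences cannot explain. Warming may multiply the responding fraction severalfold, though strains may differ.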